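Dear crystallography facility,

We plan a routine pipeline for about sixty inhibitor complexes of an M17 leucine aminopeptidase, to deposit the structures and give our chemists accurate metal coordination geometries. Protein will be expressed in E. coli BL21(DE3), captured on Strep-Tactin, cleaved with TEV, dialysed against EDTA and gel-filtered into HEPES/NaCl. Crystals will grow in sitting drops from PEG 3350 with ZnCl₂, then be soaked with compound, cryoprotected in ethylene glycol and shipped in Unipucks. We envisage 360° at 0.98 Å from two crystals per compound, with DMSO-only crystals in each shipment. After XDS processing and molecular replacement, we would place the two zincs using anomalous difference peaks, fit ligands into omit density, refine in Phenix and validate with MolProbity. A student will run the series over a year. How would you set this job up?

Because your chemists will rely on coordination geometry, the main thing to weigh is what an anomalous peak establishes. At 0.98 Å you are above the zinc absorption edge, near 1.28 Å, and should get ample signal to locate the metals. However, manganese, iron, cobalt and nickel also scatter anomalously there. A site containing one of those could resemble partly occupied zinc, refine acceptably and pass MolProbity, while giving misleading bond distances.

Your preparation makes zinc the likeliest occupant. Strep-Tactin avoids introducing nickel, EDTA removes accessible metal, and zinc is the only transition metal you add. Still, M17 enzymes have one readily exchangeable site and one much tighter site, and both can accept several metals. Dialysis may leave some metal acquired in E. coli in the tight site, where added zinc might not displace it. The DMSO crystals would share that problem, so it could persist unnoticed through sixty depositions.

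The other risks seem smaller. Zinc is not readily photoreduced, and damage to its carboxylate ligands can be assessed from the early and late images you will already have. Soaking or a chelating inhibitor could deplete the weaker site, but your anomalous maps and DMSO comparisons should reveal that. Those controls, together with omit density, also guard against mistaking solvent or bound carbonate for inhibitor. Two crystals per compound will give some indication of how reproducible the distances are.

I would set up the pipeline as proposed, with one addition: establish metal identity on a DMSO crystal before starting the series, and again for each new protein batch. Collect matched datasets just above and below the zinc edge, at roughly 1.27 and 1.30 Å. Zinc peaks should largely disappear at the longer wavelength, whereas those from manganese, iron, cobalt or nickel would persist. If both sites behave as zinc, continue at 0.98 Å. I think they probably will, but I am confident that the routine data alone cannot establish it.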